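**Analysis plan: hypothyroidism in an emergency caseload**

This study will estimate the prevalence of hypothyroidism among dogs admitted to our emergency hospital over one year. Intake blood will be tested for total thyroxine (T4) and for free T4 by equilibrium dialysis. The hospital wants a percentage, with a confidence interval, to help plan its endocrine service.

Acutely ill dogs with healthy thyroids can have both low total T4 and low dialysis free T4, so counting those results would inflate prevalence. The error rate is laboratory dependent, reportedly from a few percent to over half of such dogs with low total T4. We will request our laboratory's rate for that subgroup, since pooled rates understate it.

Dogs with low results will be re-examined when well, two to four weeks after going home. We will report those never retested as unresolved and count only confirmed cases in the numerator.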